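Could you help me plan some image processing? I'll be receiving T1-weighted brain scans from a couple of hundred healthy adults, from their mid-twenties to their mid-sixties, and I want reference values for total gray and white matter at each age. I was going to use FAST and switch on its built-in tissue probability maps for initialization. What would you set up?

I would leave those maps off. They are the MNI priors, and starting from them gives a poorer match to hand-drawn labels than using nothing. Is that just because they represent people of a different age? My bet is that age leaves part of the gap unexplained.

Make your own priors this way:

1. Extract and bias-correct the brains, then segment with no priors. This matters most, since errors from an MNI start partly persist through averaging.
2. Divide the sample into ten-year age brackets.
3. Build a template per bracket, repeating nonlinear registration and averaging until it stabilizes. Bring the partial volume maps into that space and take each tissue's mean.
4. Register each participant's bracket maps to their scan. Run FAST again with the maps under `-A`, the transform under `-a`, and `-P` so that they guide the final labels too.

Expect better overlap for both tissues than your plan would give, most dependably below 40. Relative to step 1, the clear gain is in gray matter alone. You need both tissues, so take your reference values from step 4.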